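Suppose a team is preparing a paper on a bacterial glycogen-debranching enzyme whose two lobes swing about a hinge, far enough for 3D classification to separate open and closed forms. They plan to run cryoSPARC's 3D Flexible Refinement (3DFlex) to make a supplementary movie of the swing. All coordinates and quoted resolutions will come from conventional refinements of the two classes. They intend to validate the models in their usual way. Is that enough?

**1. When does using 3DFlex call for extra care in model building?**

It does whenever a model is to be built into the 3DFlex map. Some of these reconstructions show spurious high-resolution correlation in the unmasked half-map Fourier shell correlation (FSC), although the tightly masked curve looks clean. Someone who reads only the masked curve risks refining atoms against unreliable detail. A builder should therefore plot both curves out to Nyquist, do the same for a conventional focused refinement of the same particles, and look for a plateau or rise confined to the unmasked 3DFlex curve.

An affected map can still give the better view of moving parts. One serviceable response is to filter it to slightly coarser than their local resolution, well away from the suspect range, and build only those parts into it. The rest is built into the conventional map, against which the whole model is refined.

**2. Which of this team's results depend on fine detail in a 3DFlex map?**

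None of them does. The coordinates and resolution figures come from conventional refinements, so spurious correlation between 3DFlex half-maps has no route into either. The movie shows whole lobes moving, on a scale far coarser than the detail at issue, and classification supports that motion without any help from 3DFlex.

**3. What should the team do before submitting?**

For each class, they should inspect and report the half-map FSC, estimate local resolution, and refine the model against that class's conventional map. They should then check map-to-model FSC, local fit to density, clashes, rotamers and backbone geometry, as for any structure. The movie legend should say that it was made with 3DFlex and illustrates the hinge motion seen by classification. The team should make the movie and go ahead with its usual validation.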